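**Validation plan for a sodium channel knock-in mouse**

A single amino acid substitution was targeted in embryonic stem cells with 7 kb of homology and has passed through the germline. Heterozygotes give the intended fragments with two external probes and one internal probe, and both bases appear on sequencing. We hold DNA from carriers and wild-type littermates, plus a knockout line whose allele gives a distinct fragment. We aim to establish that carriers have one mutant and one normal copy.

The conclusion will rest on dosage and a knockout cross. Fragment sizes cannot exclude a tandem duplication spanning the diagnostic sites, because its retained normal band would coincide with that of the untargeted chromosome. Evidence on how common this is remains sparse.

We will first measure the normal band against a loading control. Half the wild-type intensity supports replacement, while full intensity suggests retention. Digital PCR across a shared sequence near the mutation will give total copies as 2 × (carrier target/reference) ÷ (littermate target/reference), with two expected for replacement and three for duplication.

We will then blot knock-in/knockout offspring, using embryos if necessary. Replacement predicts only the targeted and knockout bands. A third band of normal size indicates an extra copy.

Either abnormal finding will trigger genome sequencing to define the rearrangement, pulsed-field blotting to place the mutation, and cDNA sequencing with targeted mass spectrometry to identify the allele's products. Pending these first two tests, we will report only a confirmed mutation with fragments consistent with correct targeting.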